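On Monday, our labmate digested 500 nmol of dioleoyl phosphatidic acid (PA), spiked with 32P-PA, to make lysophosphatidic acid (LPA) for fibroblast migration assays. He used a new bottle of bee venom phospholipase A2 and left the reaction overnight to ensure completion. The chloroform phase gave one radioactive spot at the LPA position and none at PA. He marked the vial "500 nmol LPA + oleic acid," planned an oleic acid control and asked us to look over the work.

The only label is on the phosphate, so any lipid that loses that group vanishes from view. Commercial bee venom enzyme can convert LPA to monoglyceride, probably through phosphatase contamination. His vial may therefore hold monoolein and less LPA than he thinks, and an oleic acid control would not cover monoolein's effects on the cells. The evidence is qualitative, so he needs to test this bottle.

He should run a small time course with a no-enzyme control, counting the input and both phases. After removing aqueous LPA with butanol, he can calculate f = (digest phosphate counts − control phosphate counts) / input counts. If all the PA passed through LPA, the digest contains 500(1 − f) nmol of LPA and 500f nmol of monoolein before extraction losses.

He should also run his existing extract in hexane/diethyl ether/acetic acid (60:40:1) beside monoolein, diolein and oleic acid, then stain with primuline. If monoolein appears, he should shorten future digests and purify this batch by preparative TLC. The amount written on the vial should come from a phosphate assay of the recovered LPA.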